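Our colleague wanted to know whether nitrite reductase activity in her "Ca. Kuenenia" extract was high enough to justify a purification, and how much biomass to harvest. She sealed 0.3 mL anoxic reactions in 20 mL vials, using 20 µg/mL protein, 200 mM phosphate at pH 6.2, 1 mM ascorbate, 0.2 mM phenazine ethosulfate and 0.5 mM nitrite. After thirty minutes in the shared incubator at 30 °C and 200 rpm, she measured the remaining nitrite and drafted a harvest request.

Review: The assay should be repeated with the vials at rest before any biomass is taken. Shaking looks helpful for clearing NO, but it has been associated with lower activity in this system. An understated rate would inflate the harvest or discourage a feasible purification. No correction factor exists, because the effect is poorly documented and its size is unknown.

She should keep the recipe and roomy vials, since headspace is beneficial in its own right. She should also wait longer, as half an hour removes only around 5% of the nitrite.

The repeat needs a fixed, dark shelf at 30 °C, protein-free controls and several readings over two to four hours. Dividing the net linear consumption rate in µM/s by 0.020 mg/mL gives nkat/mg. The extract protein to harvest is then the desired final nkat divided by the product of specific activity and overall fractional recovery. She should budget for losing two-thirds or more on anion exchange alone.

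Returning to 200 rpm would require a paired test, with controls under both conditions, showing that it helps.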